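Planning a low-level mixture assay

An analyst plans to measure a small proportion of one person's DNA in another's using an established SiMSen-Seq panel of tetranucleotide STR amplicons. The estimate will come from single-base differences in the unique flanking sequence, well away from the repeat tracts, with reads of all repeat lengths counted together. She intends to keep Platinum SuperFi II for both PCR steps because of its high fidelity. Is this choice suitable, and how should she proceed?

The choice is suitable. Selecting by fidelity goes wrong when the evidence for a minor component is its repeat length. Strand slippage then creates reads that resemble a real allele, and fidelity says little about how often that happens. With direct transfer into a SuperFi II adapter PCR, barcoding human tetranucleotide repeats with the SuperFi II system yields about twice the n−1 stutter of the Phusion Hot Start II system, on average even after consensus.

This analyst counts flanking bases regardless of repeat length. A copy that loses a repeat retains its flanking base and is still credited to the right person. The error that could mislead her is a base substitution, for which fidelity is a useful guide and SuperFi II performs well. The ordinary procedure applies.

1. Type each person's DNA separately. Select flanking positions where the major contributor is homozygous and the minor contributor carries a different base.
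2. Choose enough input for the desired sensitivity. One nanogram of human DNA holds about 300 copies of an autosomal locus, and only some will be recovered.
3. Prepare the samples with the established SuperFi II protocol, alongside unmixed major-contributor DNA, a known mixture and a no-template control.
4. Group reads by locus and molecular barcode. Align the flanks independently of the repeat, so that length changes cannot shift the scored position, and call each family's consensus base.
5. At each position, divide the families bearing the minor contributor's base by all families covering it. Use the unmixed control to establish background and a detection threshold.
6. Subtract background, double the fraction wherever the minor contributor is heterozygous, and combine the informative loci.

She should keep SuperFi II, confirm that the known mixture reads as expected, and report the proportion from the flanking counts.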